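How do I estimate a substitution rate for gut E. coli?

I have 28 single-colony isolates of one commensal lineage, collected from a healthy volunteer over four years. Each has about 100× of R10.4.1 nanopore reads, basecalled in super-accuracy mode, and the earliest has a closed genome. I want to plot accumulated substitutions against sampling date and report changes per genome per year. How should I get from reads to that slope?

Best answer: Take candidate SNPs from both Clair3 and BCFtools, then recount every site in every isolate, assigning N without a clear majority on both strands. Clair3's `--haploid_precise` silently drops real SNPs it mislabels heterozygous, which can flatten your slope. Recounting only its sites misses those lost from all carriers, while admitting every heterozygous call adds more errors than it fixes. Keep uniquely mapped repeats with normal depth, since substitutions there count too.

Pooling is unbenchmarked and mapping doesn't always win, so validate against Illumina and check borderline groupings with polished assemblies before fitting.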